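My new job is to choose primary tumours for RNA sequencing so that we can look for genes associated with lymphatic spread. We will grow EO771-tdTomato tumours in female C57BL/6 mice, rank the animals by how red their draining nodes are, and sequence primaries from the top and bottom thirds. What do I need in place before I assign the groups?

The gene list can only be as good as the ranking, and redness is a poor basis for one. In these animals, follicular dendritic cells gather tdTomato on their networks even when the tumour hardly spreads. A bright node could therefore put a poor spreader in my top third. Sinus macrophages add more red. I cannot tidy this up by keeping only CD45-negative signal, since the follicular cells belong to that category.

So I need to reserve the nodes for histology. I will harvest at a common tumour size, or I may end up studying size, and I will note each tumour's age. Each fixed node gets at least three cryosection levels, stained with CD21/35 to find the networks, IgD to outline follicles and DAPI. After setting aside network and macrophage signal, I will tally intact, nucleated cells that are filled with reporter and negative for CD21/35.

This scoring is a recommendation that still awaits comparison with fluorescence totals. It does address the source of misranking, so I will pick the sequencing samples from the tallies.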